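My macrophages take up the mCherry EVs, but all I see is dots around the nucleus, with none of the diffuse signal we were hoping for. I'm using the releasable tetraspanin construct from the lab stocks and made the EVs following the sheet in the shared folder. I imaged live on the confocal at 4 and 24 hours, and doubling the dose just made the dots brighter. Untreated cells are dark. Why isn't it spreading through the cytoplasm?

Most likely, the EVs are trapped in endosomes and lysosomes, which cluster around the nucleus. Releasing mCherry from the tetraspanin only frees it inside the vesicle, so reaching the cytoplasm still takes membrane fusion. That is inefficient without a fusogen, and macrophages are very good at sending particles to lysosomes, where mCherry stays fluorescent. Brighter dots at double the dose fit this.

The linker may also be uncleaved, leaving mCherry on membranes even after fusion. Or a little may be escaping but becoming too dilute to see.

Start by blotting your EVs for mCherry. Mostly full-length fusion means release needs attention, so check the plasmid map for whether it requires light or a coexpressed protease that the sheet omits. If the linker is NS3 (TimeSTAMP) and the sheet includes asunaprevir, make a new batch without the drug and compare by blot. EVs made with it can stay uncleaved despite washing and warming, and cleavage appears slow enough to allow loading anyway. Look for free mCherry near 27 kDa, bearing in mind that boiling can create extra fragments. Then repeat the live imaging with about 50 nM LysoTracker Green. Cleaved cargo in the EVs plus overlapping dots points to failed escape.

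For the next prep, I'd add VSV-G if it isn't already included, starting at about a tenth of the transfected DNA. Make a batch without it alongside, dose equal particle numbers, and image at the same times. Include HEK293T recipients, since delivery there but not in macrophages points to the cell type. Measure cytoplasmic intensity away from the dots against untreated cells, and watch viability, because VSV-G can be toxic and may activate macrophages. If you can't use it, try 25 to 50 µM chloroquine for a few hours as a diagnostic. Don't combine them, as VSV-G needs acidic endosomes.

If you still see only dots, switch to Cre cargo with a reporter line, or HiBiT cargo with cytosolic LgBiT in the recipients. Both detect delivery well below what mCherry imaging can show.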